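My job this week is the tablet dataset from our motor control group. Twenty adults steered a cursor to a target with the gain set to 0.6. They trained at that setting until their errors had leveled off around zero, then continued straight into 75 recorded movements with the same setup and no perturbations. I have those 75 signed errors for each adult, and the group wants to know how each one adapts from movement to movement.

Most people would begin by regressing error change on current error over the entire recording, so I should ask whether anything here prevents that. It goes wrong when the series includes someone still working out the gain. A run of large, same-signed misses then takes over the fit and pulls the rate down, and I would have to search backward from the end for a stable window.

Here, though, training continued until errors were level around zero, and recording followed with no break or change. The learning finished before my first data point. I will use every recorded movement, since cutting any would just make the estimates noisier.

For each adult, that gives me 74 pairs for a robust fit of e[t+1] − e[t] = b0 + b1·e[t]. I will tabulate −b1 with a 95% confidence interval and attach the usual plot of errors against trial number. I will also include rates from randomly reordered errors, because a value close to one can arise with no correction at all, and I will describe the result as an index.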